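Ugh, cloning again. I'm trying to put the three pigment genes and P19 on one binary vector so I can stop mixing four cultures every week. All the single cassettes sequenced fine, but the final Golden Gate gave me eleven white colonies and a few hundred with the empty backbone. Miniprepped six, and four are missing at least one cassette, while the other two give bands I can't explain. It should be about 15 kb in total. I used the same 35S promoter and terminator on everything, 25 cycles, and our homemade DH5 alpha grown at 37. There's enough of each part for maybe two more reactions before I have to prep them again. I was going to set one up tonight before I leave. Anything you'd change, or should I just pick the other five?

Set up one reaction tonight, and pick the other five too, growing them at 30 °C. Hundreds of empty colonies point to inefficient assembly or surviving backbone, while recombination between the repeated promoters and terminators could explain the missing cassettes.

First check in silico that all five overhangs are distinct, including reverse complements, and that no internal sites remain. Use about 40 fmol of each cassette and any end linker with 20 fmol of backbone in 20 µL, with fresh ligase buffer and your newest enzyme. For BsaI or BpiI, run 50 cycles of five minutes each at 37 and 16 °C, then ten minutes each at 50 and 80 °C. Tomorrow, add fresh restriction enzyme for an hour to cut leftover backbone, provided the finished construct has no sites.

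Transform into NEB Stable or Stbl3 if you can borrow some, otherwise DH5 alpha, and keep everything at 30 °C. Include the small colonies, screen by PCR with gene-specific primers, and get whole-plasmid sequencing. Send one odd miniprep too, since joins at overhangs suggest misassembly, while deletions between repeats suggest recombination.

Save the last reaction until you have that result. If it's recombination, vary the promoters and terminators. Meanwhile, two plasmids with two cassettes each would halve your cultures.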